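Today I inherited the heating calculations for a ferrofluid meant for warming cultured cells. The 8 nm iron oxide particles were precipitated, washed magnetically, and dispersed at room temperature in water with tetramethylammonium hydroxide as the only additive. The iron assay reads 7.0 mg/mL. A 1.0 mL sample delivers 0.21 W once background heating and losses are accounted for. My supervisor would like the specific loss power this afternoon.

Total iron misleads when warm, concentrated citric acid has etched particles into complexes and fragments that register in the assay while hardly heating. These particles were washed and dispersed in base at room temperature, with no citrate, so essentially all the iron should be in magnetic cores. I can use the assay as it stands.

The sample holds 0.0070 g of iron, giving 0.21/0.0070 = 30 W per gram of iron. Multiplying by 0.70 gives about 21 W per gram of oxide. I will send both figures with the coil's field amplitude and frequency.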